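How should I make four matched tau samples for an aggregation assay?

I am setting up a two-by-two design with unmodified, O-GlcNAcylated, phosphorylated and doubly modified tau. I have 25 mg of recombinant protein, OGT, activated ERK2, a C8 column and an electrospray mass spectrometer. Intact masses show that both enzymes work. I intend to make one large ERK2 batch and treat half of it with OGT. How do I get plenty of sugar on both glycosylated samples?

Best answer: Make the glycosylated batch first, enrich it, and split that instead. OGT leaves much of the tau poorly modified, so high occupancy depends on the column. C8 enriches glycosylated tau while it is unphosphorylated, but expect no detectable enrichment afterward, probably because the many phosphoforms hide the sugar's small retention shift. Your plan would leave the double sample at crude occupancy.

Set aside tau for the sugar-free samples. Incubate the rest at about 0.8 mM with 10 µM OGT and 10 mM UDP-GlcNAc for three days at pH 7.6 and 31°C. Heat, spin and collect narrow C8 fractions. Divide each fraction's mean mass gain by 203 Da to count sugars. Save the richest fractions, then desalt, reglycosylate and refractionate the others. Combine and desalt the enriched material, and give half to ERK2. Both glycosylated samples now share one sugar content.

You forgo a modest boost to OGT, at best around one and a half times, while ERK2's total barely changes. Individual neighboring sites can lose phosphate, so check those before interpreting aggregation differences.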